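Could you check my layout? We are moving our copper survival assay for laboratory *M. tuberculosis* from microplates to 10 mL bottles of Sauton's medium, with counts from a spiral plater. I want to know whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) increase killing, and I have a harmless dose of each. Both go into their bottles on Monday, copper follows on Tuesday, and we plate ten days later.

Add bottles that receive fresh methylglyoxal on Tuesday, together with the copper. That is when it sensitizes. Given on Monday, it is likely to leave more survivors than copper alone. pHBA runs the other way: it sensitizes with a 24-hour lead and appears protective when added with copper. Bottles give you no reason to expect that one timetable will suit both.

Since you are changing format, I would try each compound on both days. Give each schedule untreated, copper-only and aldehyde-only bottles with equal time in medium. Use several copper doses around 30 µM, because the partially lethal dose drifts. Load enough dilutions on the plater to count either a rise or a fall.

For each schedule and dose, calculate:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

Negative means sensitization, and positive means protection. Confirm that aldehyde alone remains harmless, that copper leaves countable survivors, and that the sign repeats independently. Protection is thinly documented, so let your own counts establish its size, and report the schedule with every value.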